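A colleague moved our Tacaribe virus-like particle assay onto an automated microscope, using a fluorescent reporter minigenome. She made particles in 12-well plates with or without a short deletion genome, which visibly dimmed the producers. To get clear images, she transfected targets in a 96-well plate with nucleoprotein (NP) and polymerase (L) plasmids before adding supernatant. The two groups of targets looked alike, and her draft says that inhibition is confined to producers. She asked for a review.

The conclusion needs a repeat with untransfected targets. Deletion genomes probably compete for scarce NP and L, and supplying both in excess can largely hide inhibition even when less minigenome has been packaged. Amplification to a plateau or secondary spread could also even out the wells. These things happen in the cells, so they affect a microscope just as they do a luminometer.

1. Titrate the producer plasmids for a strong signal, confirming that halving NP and L together clearly lowers it. Use a minigenome near natural segment length, since a short one can miss inhibition by longer deletion genomes.
2. Collect supernatants at 72 hours, including one from producers lacking L.
3. Split each between targets given no plasmids and targets given NP and L. Image 72 hours later, treating the untransfected wells as the primary result.
4. Check that untransfected control wells clearly exceed the no-L background and dim when supernatant is diluted. If fluorescence is too faint, try nanoluciferase in a minigenome also encoding glycoprotein and matrix protein before resorting to helpers.
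5. Within each target set, divide total fluorescence with the deletion genome by that without it. A ratio below one in untransfected wells and near one in supplemented wells indicates masking.
6. If helpers are unavoidable, scale them by area, titrate them, and repeat the dilution test. A well in her imaging plate has roughly one twelfth the area of a producer well.
7. Quantify minigenome and deletion RNA in released particles. Dimmer targets may reflect reduced delivery, continued competition, or both, and separating these requires a further transfer with matched minigenome input.

The evidence for masking is limited, and it is unknown whether low helper doses also cause it. The paired wells will show whether her dose does. Until then, the draft should leave carryover unresolved.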